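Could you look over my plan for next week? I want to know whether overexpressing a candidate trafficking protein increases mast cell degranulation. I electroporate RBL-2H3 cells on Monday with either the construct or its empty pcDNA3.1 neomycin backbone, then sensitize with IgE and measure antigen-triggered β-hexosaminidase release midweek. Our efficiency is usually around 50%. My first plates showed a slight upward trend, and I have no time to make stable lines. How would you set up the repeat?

Put both cultures into 0.6 mg/ml G418 on Tuesday, 24 hours after the pulse, and wash it out on Wednesday at 48 hours. Although stable lines take a week or more, this brief exposure can lift your transfected share to almost 90%. Simply adding wells would leave about half the effect masked by secretion from nonexpressing cells. Electroporate at least twice your normal number, then replate matched numbers of living cells and sensitize them. The approach has had limited testing, so count EGFP-positive cells with and without drug, and include Munc13-4 as a known enhancer.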